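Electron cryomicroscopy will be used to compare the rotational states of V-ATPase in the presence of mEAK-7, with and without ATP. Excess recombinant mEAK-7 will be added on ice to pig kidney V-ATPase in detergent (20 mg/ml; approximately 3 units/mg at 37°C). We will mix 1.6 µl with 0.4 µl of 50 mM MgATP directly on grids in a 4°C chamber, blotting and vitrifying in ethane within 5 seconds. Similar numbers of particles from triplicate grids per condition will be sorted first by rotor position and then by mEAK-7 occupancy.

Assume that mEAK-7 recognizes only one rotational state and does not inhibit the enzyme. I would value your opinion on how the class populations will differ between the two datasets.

At 16 mg/ml after mixing, the enzyme is concentrated enough to raise the question of ATP exhaustion. Even at 37°C, however, it would consume roughly 0.8 mM per second, or 4 mM of the 10 mM supplied. At 4°C, consumption should be roughly tenfold lower, so ATP remains saturating at freezing.

Without ATP, mEAK-7 will occupy its preferred rotational state and may enrich it. With ATP, the uninhibited rotor will repeatedly leave that state, disrupting the binding site. Expect a smaller mEAK-7-bound class, more unbound pumps, and loss of any enrichment as particles redistribute among the three rotor positions according to their dwell times. Any remaining mEAK-7 should appear in the recognized state.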